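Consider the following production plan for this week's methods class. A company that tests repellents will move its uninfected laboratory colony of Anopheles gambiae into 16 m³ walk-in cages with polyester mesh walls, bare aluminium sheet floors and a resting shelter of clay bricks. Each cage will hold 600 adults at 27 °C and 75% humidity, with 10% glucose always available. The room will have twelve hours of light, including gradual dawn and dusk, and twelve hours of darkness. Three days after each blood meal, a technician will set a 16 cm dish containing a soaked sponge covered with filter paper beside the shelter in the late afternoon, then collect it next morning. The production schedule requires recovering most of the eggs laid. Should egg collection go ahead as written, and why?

Wet filter paper offered overnight, three days after feeding, is a sound way to obtain Anopheles gambiae eggs. At 27 °C the eggs should be mature, the dish is present at dusk, and the humidity and sugar are suitable. However, a well-covered paper next morning would look the same whether it held most of the eggs or only a minority, so recovery depends on where else females might lay.

The mesh walls are unlikely to compete. The bricks could if damp, but nothing says they will be wetted. The floor is harder to dismiss. Gravid females use visual cues as well as moisture to find water, and can drop eggs in flight. Bare aluminium reflecting dim dusk light might resemble a water surface.

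The dish covers only 3.14 × 0.08² = 0.02 m². Assuming a cage 2 m high, the floor covers 16/2 = 8 m², or 8/0.02 = 400 times as much. Even weak attraction could therefore divert many eggs.

Moisture and proximity to the shelter favour the dish, and bare metal polarises light less than water does. Neither point ensures that females will ignore so large a shiny surface. Eggs scattered there would dry out and be easily overlooked, making the loss look like low fecundity.

Collection should therefore go ahead with one change: cover the aluminium with a dry, pale, matte material before the females become gravid. On the first collection, count eggs in sampled floor areas, scale to the whole floor and compare with the dish. Laying on bare metal is an inferred risk of uncertain size, but it is cheap to remove, and with the floor covered it is reasonably likely that the dish will receive most of the eggs.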